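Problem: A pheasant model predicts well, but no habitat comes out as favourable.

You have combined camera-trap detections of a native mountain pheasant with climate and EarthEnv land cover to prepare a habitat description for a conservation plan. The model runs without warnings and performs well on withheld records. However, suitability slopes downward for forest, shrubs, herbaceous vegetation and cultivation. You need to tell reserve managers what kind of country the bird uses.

Map the largest class score in each pixel, and check whether the bird's suitable sites lie where it is low. Calculate this certainty as C = max(p1, ..., pK), with one p for each land class. Include classes removed during variable selection, and leave out open water.

The reason is that EarthEnv combines several classified maps, and its values reflect their agreement as well as what grows there. When sources conflict, every class gets a weak score. A bird living in such places can seem to reject all vegetation types.

With C in hand, work through the following steps.

1. Compare C at detections and background points, and inspect it beside the suitability map. Judge "low" relative to the background, as no fixed limit has been established. Pay attention to ridges, ravines and cloud belts, where classification is often worse.

2. List the direction of every important class response, alongside those of any other species you modelled. Declines across contrasting classes, with no increases, strengthen the suspicion.

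3. If favourable sites have low C, remove statements about preference, avoidance and edges. Tell managers, "The best predicted sites have uncertain land cover. They may contain mosaics, vegetation the categories miss, or mapping errors."

4. Distinguish these possibilities with vegetation surveys around the cameras or independent, finer imagery. Do not use a diversity index derived from the same scores, because conflict between maps inflates it.

5. Run a climate-only model and another that swaps land cover for measured canopy structure or productivity. Compare suitable area and spatial overlap along with AUC. Good prediction and high variable importance do not prove that a layer describes habitat, and the substitutes are not guaranteed to do better.

Evidence for this problem is limited and lacks ground validation, so its size is unknown and the pheasant may truly use edges. Step 4 is how you find out. Worry less if detections have high C and suitability rises with a plausible class. Skip this diagnostic for validated fractional cover products, where a low maximum means real mixture.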